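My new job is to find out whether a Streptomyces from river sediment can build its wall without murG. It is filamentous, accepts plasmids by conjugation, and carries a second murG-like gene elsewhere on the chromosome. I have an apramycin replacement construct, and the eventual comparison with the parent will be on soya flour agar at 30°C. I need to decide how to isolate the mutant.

My instinct is to do everything on soya flour agar. But that would ask two questions at once: whether cells can get through losing a wall enzyme there, and whether they can grow there once it's gone. The answers can differ, even with a substitute enzyme available, and an empty screen wouldn't tell me which was no. I might report that the second gene can't do the job when it can.

I know of one precedent. In Kitasatospora viridifaciens, murG deletions are recoverable on high-sucrose LPMA and not on maltose-yeast extract medium, yet they grow normally on the latter after transfer. The mechanism is unknown, so I can't assume that my strain will follow suit, or that its second enzyme works. It is enough to justify another set of plates.

I'll select on LPMA, with its 20% sucrose, alongside routine agar, and delete a dispensable gene on both to check delivery. I'll keep the plates for two weeks. LPMA candidates will stay on LPMA through the second crossover, until sensitive PCR finds no intact murG. Then I'll move them promptly to soya flour agar and look for hyphae after a week. That transfer should tell me whether they can build a wall without the gene.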